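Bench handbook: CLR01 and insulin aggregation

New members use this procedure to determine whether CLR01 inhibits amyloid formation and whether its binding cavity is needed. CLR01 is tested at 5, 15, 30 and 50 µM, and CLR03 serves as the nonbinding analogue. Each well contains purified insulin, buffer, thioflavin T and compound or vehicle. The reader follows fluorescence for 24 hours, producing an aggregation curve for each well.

The usual design pairs every CLR01 dose with the same dose of CLR03, and its weakness is the assumption that the control harms nothing. That matters when the signal depends on living cells. Serum-free fibroblasts, for example, can lose viability above roughly 16.7 µM CLR03 while tolerating 50 µM CLR01. These wells hold purified protein in buffer, so there are no cells to lose. Match all four doses as usual.

1. Prepare both compounds in the same vehicle, and keep its final amount constant. Differences in solvent, salt or pH can alter aggregation.
2. Lay out vehicle and both compounds at 5, 15, 30 and 50 µM, at least in triplicate. Equal concentrations let you assess the side arms' contribution across the whole series.
3. Include protein-free blanks with dye for each condition. These reveal fluorescence from the compounds and buffer.
4. Add insulin from one fresh preparation, seal the plate, and hold temperature and shaking constant. Aggregation is sensitive to existing seeds, evaporation and agitation.
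5. Subtract the appropriate blanks, and record lag time and final fluorescence. Calculate percent inhibition as 100 × (1 − treated signal/vehicle signal), so that both compounds share one scale.
6. Compare CLR01 directly with CLR03 at each concentration, including 50 µM. Inhibition by CLR01 while CLR03 resembles vehicle supports a role for the cavity. Similar inhibition by both does not.
7. Confirm any reduction by electron microscopy or by measuring soluble protein after centrifugation. A compound can change dye fluorescence without changing the amount of fibril.
8. Repeat with independently prepared solutions, and report both complete dose curves with their variation. Lag times often differ between runs.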